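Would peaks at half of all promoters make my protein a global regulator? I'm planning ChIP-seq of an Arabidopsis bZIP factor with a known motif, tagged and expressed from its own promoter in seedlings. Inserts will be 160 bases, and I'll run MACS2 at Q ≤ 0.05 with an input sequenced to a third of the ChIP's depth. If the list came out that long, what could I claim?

Best answer: Your claim would rest on how many positions exceed a baseline, and that baseline comes from a second, sparser sample. A significance test takes its baseline on trust. If it sags below the real noise level, the test reports confident differences that mean nothing, and multiple-testing correction won't repair them.

When you pass MACS2 an input, local background is read from that library, and the ChIP's own surroundings no longer set it. For a transcription factor in liver, this can inflate the count severalfold, probably because the input runs too low in places. That's a slender basis for predicting anything in plants, so take it as a possibility to exclude. It could make a selective factor appear to bind almost everywhere.

Having a matched input doesn't by itself make the peaks trustworthy, because it may be responsible for many of them. Make one list with `-c` and one without, both with `--nomodel --extsize 160 -q 0.05`, the same Arabidopsis genome size and the same blacklist. Pull out the calls that need the input. Do their summits stand above the adjacent ChIP coverage? Is your motif commoner there than in matched random promoter regions? If so, keep the input and report widespread binding. If they are mostly flat and motif-poor, take the no-control list, delete sites with obvious matching input pileups, and count promoters again, reporting the totals from both runs.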